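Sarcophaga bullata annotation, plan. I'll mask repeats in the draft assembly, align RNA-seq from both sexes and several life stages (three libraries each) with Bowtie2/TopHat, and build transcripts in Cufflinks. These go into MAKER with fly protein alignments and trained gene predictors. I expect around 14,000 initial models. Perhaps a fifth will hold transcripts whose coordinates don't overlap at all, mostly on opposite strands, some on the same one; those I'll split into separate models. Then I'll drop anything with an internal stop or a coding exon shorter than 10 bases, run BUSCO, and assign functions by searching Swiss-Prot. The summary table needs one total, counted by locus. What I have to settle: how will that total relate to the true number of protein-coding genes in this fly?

Let's follow a gene from the fly to the table. It first has to survive assembly, where it can vanish into a gap, collapse with a paralogue, or appear twice as fragments or alleles. Masking removes most transposon genes, along with a few real ones. RNA-seq then misses rarely expressed genes, although protein alignments and trained predictors recover many of them. Cufflinks and MAKER can join neighbours or break long genes. So we already have errors in both directions, plausibly involving hundreds to a couple of thousand loci.

Now we split about 2,800 models. If each gives two, we reach roughly 16,800. Could we be cutting real genes apart? Non-overlapping coding transcripts on opposite strands are almost certainly separate loci, so most splits correct mergers. Same-strand pieces could be one gene with a coverage gap, but they are the minority. If they made up a quarter of the cases and every split were wrong, we would add about 700 genes, or 4%. Many will be real neighbours, so the likely inflation is smaller. Checking whether both pieces match successive parts of one fly protein would identify most mistakes.

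Next, the filters discard broken models, but also some real genes with microexons or assembly errors that introduce stops. That should be a modest loss, particularly if we keep a locus whenever one valid isoform survives. Counting by locus prevents isoform inflation. BUSCO and Swiss-Prot remove nothing, provided we retain genes without hits, although BUSCO says little about missing lineage-specific genes.

We should end up with roughly 16,000 loci, depending on filtering, and that is a reasonable approximation to the true number, with a rough uncertainty of 10–20%. It is neither a minimum nor a maximum, and same-strand splitting is unlikely to dominate the error. We can keep the plan and label the total "predicted protein-coding loci".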